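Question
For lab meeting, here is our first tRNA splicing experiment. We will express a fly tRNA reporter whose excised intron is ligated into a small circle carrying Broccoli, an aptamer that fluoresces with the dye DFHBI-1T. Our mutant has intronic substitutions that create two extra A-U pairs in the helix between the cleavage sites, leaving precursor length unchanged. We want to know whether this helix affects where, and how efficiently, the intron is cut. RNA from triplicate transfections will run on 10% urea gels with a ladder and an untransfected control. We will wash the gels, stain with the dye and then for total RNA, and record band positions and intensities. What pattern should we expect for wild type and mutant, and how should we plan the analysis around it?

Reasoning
Let's start with what will glow. Broccoli is present in the precursor, any linear intron and the circle, but not in the mature tRNA. The circle resists exonucleases, so wild type should give one dominant fluorescent band with fainter precursor, all absent from untransfected cells.

It is tempting to expect the circle below the precursor and read its length from the ladder. But a circle cannot thread through the gel end first, and in 10% polyacrylamide it can run far more slowly than linear RNA of equal length. It could sit near or above its own precursor. We could then mistake good splicing for precursor accumulation and read the mutant backwards.

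What should the mutant do? From what I know of the eukaryotic endonuclease, it locates its sites largely by measuring from the tRNA body, but also needs them presented in accessible bulges. Two extra pairs could draw bulge nucleotides into the helix, hindering or displacing cleavage. My moderately confident guess is less circle at roughly the same position, perhaps with more precursor.

Would that position tell us where cutting occurred? Equal precursor length does not guarantee equal circle length, but a change of one or two nucleotides might be invisible. Conversely, a small, strongly paired circle can retain structure in urea, so the substitutions might move the band without moving either cut. Position cannot settle the question.

I am less worried about aptamer folding, since the substitutions are in the splicing helix and washing allows refolding. The total RNA stain covers loading, and triplicates will reveal transfection scatter.

So run the gels, including RNase R treated aliquots of both constructs, and identify the circle as the band that survives, wherever it lies. Quantify circle relative to precursor in untreated lanes, calling this apparent processing efficiency because ligation and stability also contribute. Determine the cut sites by sequencing RT-PCR products across the circle junction. I am fairly confident that both circles will look too large against the ladder, so assign neither identity nor length from it.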